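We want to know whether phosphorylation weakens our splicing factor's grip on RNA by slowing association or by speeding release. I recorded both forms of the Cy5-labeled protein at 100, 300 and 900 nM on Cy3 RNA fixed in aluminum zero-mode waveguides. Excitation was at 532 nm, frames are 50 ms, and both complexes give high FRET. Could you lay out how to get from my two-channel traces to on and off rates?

Settle the event assignments before fitting any rates. Protein deposited on the waveguide surface can add a wandering acceptor signal, even at 532 nm, that constant background subtraction cannot remove. Because aluminum quenches Cy5, true binding may reach an efficiency of only 0.5–0.6, and stray signal around 40% of the unbound donor intensity crosses the midpoint cutoff. False events appear and real ones merge, so a difference in stickiness could pass for a kinetic effect. A hidden Markov model on efficiency inherits this error. What distinguishes specific binding is that the donor falls.

1. Correct both channels for background and bleed-through. Acceptor drift beside a level donor indicates sticking.
2. Remove donor blinks and bleaching, recognized by the donor reaching background, below its bound level. Total intensity is a poor guide because sticking inflates it.
3. Estimate D0 separately for each trace as the median of its upper donor plateau.
4. For every frame, calculate **M = A × (D − D0)²**, with A and D the acceptor and donor intensities.
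5. Place one threshold per trace in the gap between baseline and clearly anticorrelated events, and call higher frames bound. Start at one eighth to one quarter of the bound M level, provided that clears the noise. M scales with brightness cubed, so raw values cannot be pooled.
6. Overlay the calls on both channels, especially in the waviest traces. Events should start and finish with opposing steps.
7. Fit the dwell times, allowing for dwells cut short by bleaching or the movie's end. For simple binding, koff = 1/(bound lifetime) and kon = 1/(unbound lifetime × concentration). Bound lifetimes should hold steady across concentrations.

M needs a stable D0 and a clear donor drop, can miss low-FRET binding, and says nothing about distance. Evidence for it is limited, so run both labeled forms at 900 nM against a nonbinding RNA, which should give essentially no events.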